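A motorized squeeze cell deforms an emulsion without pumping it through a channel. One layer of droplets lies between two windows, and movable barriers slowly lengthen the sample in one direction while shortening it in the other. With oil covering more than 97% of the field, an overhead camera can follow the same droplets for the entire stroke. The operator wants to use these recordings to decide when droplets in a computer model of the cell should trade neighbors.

Take a flat contact length of one junction width as the provisional trigger, and refine it against the recordings. Smooth barrier motion controls only the average strain. An individual contact can still fail abruptly before the watery junctions at its ends meet, whether or not the droplets adhere.

Models measure edges between junction centers, so express the trigger as ℓ = α√((1−φ)/ρ), with φ the equatorial area fraction and ρ the droplet count per area. Touching junctions correspond to α ≈ 2.0, which tends to let simulated droplets stretch too far before yielding. Begin near twice that value.

Because this guidance derives from a single emulsion system, each cell design needs calibrating. Locate the start of fast collapse in many contacts, using several barrier speeds and frame rates. Independently, adjust α until quasistatic vertex simulations with the same polydispersity and stroke match the measured yield elongation at each packing. Compare the two thresholds.

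Use only strokes slow enough for droplets to relax. Once ℓ√ρ passes about 0.3, roughly when φ falls below 0.995, polydisperse simulations are unreliable and the images must decide.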